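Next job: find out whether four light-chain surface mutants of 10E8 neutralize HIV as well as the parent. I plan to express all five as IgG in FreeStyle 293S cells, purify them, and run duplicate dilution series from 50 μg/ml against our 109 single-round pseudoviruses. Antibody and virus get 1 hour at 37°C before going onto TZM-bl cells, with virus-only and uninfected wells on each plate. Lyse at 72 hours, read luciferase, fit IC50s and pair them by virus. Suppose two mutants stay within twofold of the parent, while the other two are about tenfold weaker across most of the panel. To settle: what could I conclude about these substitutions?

I could conclude that two sets of substitutions are well tolerated, while the other two substantially reduce neutralization potency across diverse viruses. The first pair neutralize about as well as the parent, and the second pair need roughly ten times as much antibody for the same effect.

Twofold is about the ordinary variation in a single TZM-bl IC50, so I would describe the first pair as comparable to the parent. Averaging over 109 viruses may reveal a small consistent shift, but that would still be a minor effect. A tenfold shift across most of the panel is far outside assay scatter. Pairing by virus removes the large differences in sensitivity between strains, and all five antibodies share the same format, producer cells and assay conditions. Ordinary errors in measuring purified IgG concentration are much too small to account for it.

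Could the weaker mutants run off the top of the dilution series? The parent typically has IC50s of a few tenths of a μg/ml, so a tenfold loss gives a few μg/ml, comfortably below 50 μg/ml. Only the least sensitive viruses should go out of range. I will record those as greater than 50 μg/ml and treat their ratios as lower bounds, which leaves the overall comparison intact.

For each mutant, I will report the geometric mean of the paired mutant-to-parent IC50 ratios with its confidence interval, along with the fraction of viruses neutralized. Showing both matters because an antibody can lose tenfold in potency while keeping much of its breadth at 50 μg/ml.

Binding and stability measurements could later explain why the two weaker mutants lose activity. The titrations already answer the present question: two mutants retain parent-like potency and two do not.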